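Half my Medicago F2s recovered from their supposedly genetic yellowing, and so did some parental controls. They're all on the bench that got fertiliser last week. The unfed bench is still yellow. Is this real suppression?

Probably not. The fertiliser is much the likeliest explanation, because recovery follows the bench and the parental controls recovered too. A suppressor segregating in the F2 wouldn't do either of those things.

The yellowing could still be genetic. The mutant may have trouble acquiring a nutrient, with feeding making up the shortfall. In Medicago I'd think first of nitrogen, since plants that nodulate or fix poorly go yellow until they're fed. Iron or another nutrient comes next. Alternatively, everything may simply have been hungry. Wild type on the unfed bench is your quickest check: if it's green while the mutants are yellow, you probably have a mutation that feeding rescues. If it's yellow too, suspect the compost or failed inoculation.

Look at which leaves are affected. Even yellowing that starts in older leaves suggests nitrogen, while young leaves yellowing between the veins suggest iron. Tip out a few unfed plants as well. Pink nodules are generally fixing, whereas white, green or absent ones point to a nitrogen problem.

To confirm it, split yellow plants from the unfed bench into groups of six to eight, and give them water, the same fertiliser, nitrogen alone (about 5 mM potassium nitrate) or iron alone (about 50 micromolar chelate). Include the mutant parent and wild type, and mix the treatments on one bench with separate saucers. Photograph them now and score the new growth over two weeks. If only the full fertiliser works, check its label for other candidates, such as magnesium or sulphur. If nothing works, swap some plants between benches to test light and temperature.

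Don't use the fed F2s for segregation ratios or mapping, though they're still good for seed. For the suppressor search, resow under one regime that keeps the mutant parent yellow and wild type green. Any F2 that stays green there and is confirmed homozygous for the original mutation is worth following into the F3.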